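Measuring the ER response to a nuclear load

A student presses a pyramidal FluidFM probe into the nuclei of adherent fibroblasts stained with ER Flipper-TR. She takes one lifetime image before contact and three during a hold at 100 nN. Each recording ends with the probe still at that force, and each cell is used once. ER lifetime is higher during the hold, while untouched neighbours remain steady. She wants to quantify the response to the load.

Subtract each cell's baseline from its indented lifetime, using the long component of a two-exponential reconvolution and the same point in every hold. Then average across cells.

Extra care is needed when images follow the withdrawal of a pyramid from a deep indentation. Pulling out appears to stress the cell again, lifting ER and envelope lifetimes above their indented values. Here, every image precedes retraction, so withdrawal cannot have contributed. The student can report the ordinary difference as this probe's loading response, consistent with increased membrane tension.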